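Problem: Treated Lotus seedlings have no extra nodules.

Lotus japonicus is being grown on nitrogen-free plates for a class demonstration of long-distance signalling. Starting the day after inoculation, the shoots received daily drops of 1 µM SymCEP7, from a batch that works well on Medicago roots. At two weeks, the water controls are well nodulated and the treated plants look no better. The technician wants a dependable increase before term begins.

The usual remedy is more peptide, but the dose may already be excessive. On Medicago shoots, SymCEP7 stimulates nodulation at 10 pM to 10 nM, does nothing detectable at 100 nM, and inhibits it at the root optimum of 1 µM.

Switch to 10 nM, which also works on Lotus shoots. Because the Lotus inhibitory threshold is unknown, test tenfold dilutions spanning 1 µM to 1 pM against water. Apply the first drop by inoculation, as a day's delay may forfeit the benefit. Timing evidence is slight, so compare both starts.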